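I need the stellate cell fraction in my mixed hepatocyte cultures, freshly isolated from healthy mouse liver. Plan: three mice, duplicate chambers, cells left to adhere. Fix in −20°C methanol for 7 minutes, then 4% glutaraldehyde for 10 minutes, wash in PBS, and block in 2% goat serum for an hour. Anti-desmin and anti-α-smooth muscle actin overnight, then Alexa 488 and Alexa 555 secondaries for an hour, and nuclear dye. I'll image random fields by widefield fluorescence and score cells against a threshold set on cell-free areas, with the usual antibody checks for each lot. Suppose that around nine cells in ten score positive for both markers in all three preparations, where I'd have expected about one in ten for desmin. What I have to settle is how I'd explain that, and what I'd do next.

The double positives are most likely autofluorescent hepatocytes, so this count cannot give the stellate fraction. Unquenched 4% glutaraldehyde makes cells fluoresce strongly in both green and red, and its leftover aldehydes can bind antibodies. A threshold set on cell-free areas would therefore pass almost every cell. Freshly isolated, healthy stellate cells should also be largely negative for α-smooth muscle actin.

Next, I would image unstained and secondary-only chambers fixed identically, expecting a similar glow. I would then repeat with methanol alone or paraformaldehyde plus permeabilisation, set thresholds on no-primary control cells, and count cells with filamentous desmin, moving desmin to far-red if hepatocyte background persists.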